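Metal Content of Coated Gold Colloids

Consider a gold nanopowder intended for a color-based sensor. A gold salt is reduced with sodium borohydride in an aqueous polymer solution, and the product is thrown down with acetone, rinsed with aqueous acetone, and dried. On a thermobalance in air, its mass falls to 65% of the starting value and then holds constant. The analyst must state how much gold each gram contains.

A thermobalance weighs what remains without identifying it, so interpretation begins with the preparation. Borohydride reacts to form sodium borate, and the acetone that precipitates a colloid can precipitate this salt too. Rinsing with acetone-rich liquid removes it poorly. Because heat drives off its water but leaves the salt itself, the powder contains at most 0.65 g of gold per gram.

The actual content requires a measurement specific to the element. Digest a weighed sample in aqua regia in a fume hood, since the nitric acid used for silver will not dissolve gold. Dilute to a known volume and measure gold by plasma emission spectroscopy. The gold fraction equals concentration multiplied by volume, divided by sample mass. If it lies below the residue fraction, analyze for boron and sodium. Salt can be removed by centrifugation in water alone, after which the assay must be repeated.

Evidence for this carryover is limited and comes from silver, so its extent in a gold preparation must be checked. The concern does not extend to boron-free syntheses or powders shown to be free of salt.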